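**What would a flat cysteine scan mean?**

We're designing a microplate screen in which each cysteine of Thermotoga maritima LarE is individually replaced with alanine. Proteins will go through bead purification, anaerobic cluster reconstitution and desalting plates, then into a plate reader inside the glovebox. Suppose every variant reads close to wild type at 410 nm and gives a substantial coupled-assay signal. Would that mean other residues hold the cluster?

**Best answer:** No. Reconstituted LarE lacking one true ligand gives near-wild-type absorbance and roughly two-thirds of the assay signal, so your screen could miss all three.

Add a reading immediately after aerobic purification, matching protein concentration, path length and air exposure. At that stage, ligand variants have about half the wild-type A410/A280. Read again after reconstitution, and assay anoxically beside blank wells and wild-type dilutions.

For candidates that start pale but remain active, combine the substitutions into doubles and a triple, looking for progressive loss. Make the triple your candidate negative control, and check its folding and reconstituted absorbance.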